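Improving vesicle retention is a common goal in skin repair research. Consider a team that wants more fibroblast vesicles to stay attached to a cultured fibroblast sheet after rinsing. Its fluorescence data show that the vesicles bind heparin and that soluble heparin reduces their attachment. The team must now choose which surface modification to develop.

Most people would first try increasing the sheet's heparan sulfate. That could backfire, because the native chains can impede vesicles that bind the more sulfated heparin. Removing them from either surface may instead improve attachment roughly 2- to 2.5-fold.

Before choosing, digest each surface separately with heparinases I and III, confirm removal, and measure cold binding against matched mocks. Calibrate on digested material so that a fivefold gain remains measurable. If binding increases, pursue removal. The effect is inconsistent across laboratories, so verify it in the actual sheet and assess uptake separately.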